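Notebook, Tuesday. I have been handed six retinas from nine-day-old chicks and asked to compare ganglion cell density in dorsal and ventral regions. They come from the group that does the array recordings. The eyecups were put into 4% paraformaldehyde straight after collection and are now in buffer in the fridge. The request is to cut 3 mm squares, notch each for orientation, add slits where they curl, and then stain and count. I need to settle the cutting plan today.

Chick retina and notched squares make me pause, because that combination is risky when recording light responses. In living tissue, corners and small wounds tend to start spreading depression, and the wave can suppress activity across a whole piece. For a recording I would cut a rounded outline from an area that had never folded.

These eyecups have been in paraformaldehyde, though. A wave of depolarisation requires living cells with ion gradients to lose, and fixed tissue has none. Nothing I cut today can start one, so I will follow the request.

I will take the squares from matched positions in each eye, notch the dorsal edge, and make only as many relief slits as they need to lie flat. All the pieces will go through the same staining run and be mounted with the ganglion cell layer upwards. I will place counting fields away from cut edges and creases, where cells may be lost or overlap. Then I will divide counts by field area and compare the dorsal and ventral densities within each bird.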